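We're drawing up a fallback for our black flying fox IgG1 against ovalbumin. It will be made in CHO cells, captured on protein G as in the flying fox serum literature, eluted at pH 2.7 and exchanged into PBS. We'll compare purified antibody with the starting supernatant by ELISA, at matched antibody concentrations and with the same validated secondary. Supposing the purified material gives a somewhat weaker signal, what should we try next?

Most people would blame the variable anti-bat secondaries, but you will detect the same antibody with the same reagent on both sides.

Look instead at where the method came from. It was chosen for a blend of molecules and is being applied to just one. A blend's preference says little about the options open to each ingredient, so inheriting it can close off a good route before anyone tries it.

Here the blend is serum IgG, and the neglected route is protein A. If you treat protein G as compulsory, you may spend weeks adjusting its elution, or decide that this antibody tolerates purification badly.

Recombinant black flying fox IgG1 can be purified in functional form on either resin. Serum may differ because it includes other subclasses, though that hasn't been tested. Choose by your construct's subclass and Fc contact residues, which for this IgG1 means trying protein A next. There is thin evidence that material from protein G does slightly worse in ELISA, but the cause is unknown, so don't take acid damage as established.

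Split one harvest between the resins. Wash the protein A column in 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly, exchange into PBS, and test both preparations on one plate. If the protein G step is responsible, the protein A material should come closer to the supernatant.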